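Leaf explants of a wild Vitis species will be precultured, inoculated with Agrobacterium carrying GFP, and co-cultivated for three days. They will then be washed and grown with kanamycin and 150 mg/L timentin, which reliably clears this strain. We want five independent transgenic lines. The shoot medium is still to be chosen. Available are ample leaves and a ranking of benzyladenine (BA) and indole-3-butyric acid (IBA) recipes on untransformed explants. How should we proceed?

Comments: Bacterial overgrowth is a common fear, but your timentin already controls this strain.

Be careful with the ranking, because it was made on a convenient substitute for the cells you need. The winner among untreated samples can perform poorly in a treated, selected minority. Here that minority is the infected cells surviving kanamycin. Taking the top recipe could leave you far short of five lines, and wrongly persuaded that the species resists transformation.

In one cultivated grapevine, IBA serves untransformed leaves well, yet transgenic shoots appear only on switching to indole-3-acetic acid (IAA). The reason has not been established, and your species may differ, so choose the medium by a direct test.

1. Screen on inoculated explants under selection, confirming that kanamycin suppresses uninoculated controls. Retain your best basal medium.
2. Combine BA at 1.5, 2.0, 2.5 and 3.0 mg/L with each auxin at 0.1–0.5 mg/L, in steps of 0.1. Treat 2.5 mg/L BA with 0.4 mg/L IAA as a lead only.
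3. Allow about 150 explants per treatment to detect a 2% response, spread over at least four plates and several infection batches.
4. Hold each hormone combination constant from preculture through shoot formation, transferring fortnightly.
5. Choose the medium giving most independent GFP-positive shoots per inoculated explant. If you see only fluorescent callus, try a further auxin before strengthening the infection.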